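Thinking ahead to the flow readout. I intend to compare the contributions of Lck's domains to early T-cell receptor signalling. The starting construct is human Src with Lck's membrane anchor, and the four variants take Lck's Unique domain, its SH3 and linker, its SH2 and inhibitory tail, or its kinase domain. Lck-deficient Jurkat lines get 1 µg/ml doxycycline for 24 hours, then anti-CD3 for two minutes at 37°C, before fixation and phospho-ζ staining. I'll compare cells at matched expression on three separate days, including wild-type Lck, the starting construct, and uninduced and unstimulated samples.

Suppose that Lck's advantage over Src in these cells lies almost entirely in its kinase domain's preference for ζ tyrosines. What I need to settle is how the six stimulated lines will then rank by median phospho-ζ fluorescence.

The swap boundaries deserve a look, because Src is held inactive by contacts between its domains, and a chimera that misfolded or was badly regulated could give a low signal unrelated to substrate preference. To upset the ranking, though, the kinase-domain swap would have to lose much of its activity, or another swap would have to change activity greatly. Neither is likely. Src and Lck share the same architecture, and their SH3, SH2 and kinase domains fold as separate modules. The design also keeps each main regulatory pair together, SH3 with its linker and SH2 with its tail, while the Unique region is largely disordered. Modest shifts in basal activity are possible, but they should be small beside the difference that separates Lck from Src. All the constructs have Lck's anchor and are compared at matched expression, so delivery and abundance should be similar too.

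The ranking should therefore follow the source of the kinase domain, giving two tiers. Wild-type Lck and the variant carrying Lck's kinase domain will have the highest median phospho-ζ, with the chimera close to wild type or slightly below it. The starting construct and the Unique, SH3-linker and SH2-tail variants all retain Src's kinase domain and will cluster well below them, at or somewhat above the uninduced background. I don't expect a meaningful order among those four, and they may trade places across the three days.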